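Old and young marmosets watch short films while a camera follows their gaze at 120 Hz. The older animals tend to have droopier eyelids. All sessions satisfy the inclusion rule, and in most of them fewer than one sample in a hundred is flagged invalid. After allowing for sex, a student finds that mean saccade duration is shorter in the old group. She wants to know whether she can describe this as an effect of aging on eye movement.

Durations come from a few consecutive pupil images, so momentarily losing the pupil can shorten a measured saccade.

1. Does passing inclusion settle the matter? No. Small, unequal losses concentrated around saccades can mimic a group difference.

2. What should she add? She should fit `duration ~ age_group + sex + percent_invalid`, keeping loss continuous and checking that the groups overlap in it. She should report both models with confidence intervals.

3. Should she adjust if aging eyelids cause the loss? Yes, because that route is measurement error. A difference that disappears remains unresolved, since tracking and aging cannot be separated.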